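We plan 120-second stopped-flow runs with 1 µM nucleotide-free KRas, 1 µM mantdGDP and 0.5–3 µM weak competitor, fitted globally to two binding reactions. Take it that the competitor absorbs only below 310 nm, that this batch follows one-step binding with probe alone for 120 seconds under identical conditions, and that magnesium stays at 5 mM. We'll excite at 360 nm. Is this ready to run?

Many would ask whether the competitor screens the light, but it doesn't absorb at your excitation or emission wavelengths.

A subtler issue is that you give the slow signal a single explanation, which would absorb any omitted one. Brain imaging can similarly overcredit an option's value with activity that follows unmodelled confidence. With KRas, the extra contributor would be protein that seems to convert slowly from a non-binding state, which should inflate the competitor's on-rate. But that would add a slow phase with probe alone, and your batch follows one-step binding over the whole window. There is no extra signal to misassign.

Go ahead with the two reactions. Share the constants across traces, fix the probe's off-rate near 10⁻⁴ s⁻¹, and divide the competitor's off-rate by its on-rate for Kd.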